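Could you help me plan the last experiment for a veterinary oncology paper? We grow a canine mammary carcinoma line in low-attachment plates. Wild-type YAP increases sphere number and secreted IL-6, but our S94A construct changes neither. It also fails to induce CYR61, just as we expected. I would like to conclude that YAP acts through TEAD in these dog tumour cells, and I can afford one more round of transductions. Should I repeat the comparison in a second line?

Spend that round on depleting TEAD in cells with wild-type YAP. A second line would repeat the same ambiguity, because S94A also impairs association with serum response factor (SRF). Losing CYR61 shows that TEAD signalling is disrupted, but says nothing about other partners. Spheres and IL-6 can even rise when TEAD is removed.

1. Measure TEAD1 through TEAD4, and choose hairpins matching the canine transcripts of all those expressed.
2. Give vector and wild-type YAP cells either control or TEAD hairpins. Add an SRF arm if you can, since evidence for that route is limited and may not extend to dogs.
3. Check viability and confirm that CYR61 and ANKRD1 decline. Don't rely on CTGF, which responds to both factors.
4. For spheres and IL-6 separately, calculate (YAP − vector with knockdown) / (YAP − vector with control hairpin), and inspect the raw baselines.

A result close to zero in healthy cells supports your conclusion, ideally backed by rescue with hairpin-resistant TEAD. One close to or above one argues against it. Anything between suggests partial dependence or incomplete depletion.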